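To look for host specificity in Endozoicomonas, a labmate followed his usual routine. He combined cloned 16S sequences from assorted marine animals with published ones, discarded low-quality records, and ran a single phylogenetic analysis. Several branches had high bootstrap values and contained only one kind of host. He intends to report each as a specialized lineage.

Those branches may reflect divergent gene copies within the same bacteria, however strong the bootstraps. He should identify recurring positions that distinguish copies within complete genomes, then classify every sequence by them, published ones included. Each copy type needs separate treatment, and keeping only the dominant one may cost around a third of his data.

Even within a type, approximately two-thirds of splits can depend on the inference method. He should therefore realign, run parsimony, likelihood, and Bayesian analyses, and report only host-restricted clades that their strict consensus preserves.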